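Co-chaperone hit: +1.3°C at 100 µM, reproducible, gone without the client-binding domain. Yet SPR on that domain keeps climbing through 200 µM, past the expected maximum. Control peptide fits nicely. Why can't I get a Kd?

Most likely the compound is aggregating or binding nonspecifically at high concentrations. A response beyond the expected maximum can't come from one-to-one binding alone, and without a plateau the fit can't define a Kd. The control peptide shows that the surface works. A real but weak interaction could still lie underneath, but the 1.3°C shift doesn't establish one. Client-binding domains tend to have exposed hydrophobic surfaces, so even a detergent can give a small, reproducible shift that disappears with the domain.

Look at the sensorgrams first. Weak, specific binding usually gives square pulses, whereas a creeping rise and slow return to baseline suggest sticking or aggregation. Check 200 µM compound in running buffer by DLS, or spin it hard and see whether the supernatant gives less signal. Inspect the raw reference channel for sticking too.

If the pulses are square but too tall, suspect DMSO mismatch, which matters much more for a small compound than for a peptide. Match samples and running buffer carefully and include a solvent correction curve. Also check your expected maximum by scaling the peptide's fitted Rmax by the ratio of molecular weights, allowing some slack for differences in refractive index.

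Repeat the melts on both constructs with a 100 µM CHAPS control and matched DMSO. Detergent effects vary between proteins and can go either way, so check the direction and size with yours. If CHAPS gives the compound's pattern, the melts can't distinguish a site from general stickiness.

For the next SPR run, use fresh compound, 0.05% Tween 20 and 2% DMSO, with a twofold series from about 1 µM to the solubility limit. Put an unrelated protein on another channel at similar density. Then repeat the series with the control peptide in both buffer and samples at 10 to 20 times its Kd. If they share a site, the difference between the two series estimates specific binding and may be fittable. No difference means either nonspecific binding or another site.

If it still won't saturate, report that the Kd is not measurable by SPR, with no evidence of a specific site over the tested range, and try competition against labeled peptide by fluorescence polarization. An HSQC titration with nitrogen-15 labeled domain is better if the peptide doesn't compete, as it handles weak binding and can locate a site if there is one. If solubility is the limit, move to more soluble analogues.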